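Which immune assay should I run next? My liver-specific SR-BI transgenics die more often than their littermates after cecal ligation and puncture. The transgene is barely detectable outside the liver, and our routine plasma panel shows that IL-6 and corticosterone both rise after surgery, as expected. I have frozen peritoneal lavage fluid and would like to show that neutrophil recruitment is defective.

Check the adrenals before blaming neutrophils. Extra hepatic SR-BI can almost eliminate their lipid stores, probably by diverting HDL cholesterol, and corticosterone can rise yet remain inadequate. Stain resting glands with Oil Red O and compare septic corticosterone against wild-type.

Then repeat the survival experiment with glucocorticoid plus mineralocorticoid versus vehicle in both genotypes. Compare each treated group with its own vehicle group, since steroids can erase the gap by harming controls. Rescue alongside low lipid and corticosterone implicates the adrenals. The evidence is thin, so your line needs its own test.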